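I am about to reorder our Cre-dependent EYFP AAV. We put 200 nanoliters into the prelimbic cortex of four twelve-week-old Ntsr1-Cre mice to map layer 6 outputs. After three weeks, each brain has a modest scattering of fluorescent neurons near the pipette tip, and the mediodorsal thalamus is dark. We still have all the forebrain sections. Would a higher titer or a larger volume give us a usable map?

Hold the order, counterstain the injection sites, and image the nucleus accumbens alongside the thalamus. Your injections may have worked.

In prefrontal cortex, Ntsr1-Cre GN220 can label a modest number of layer 5a cells with dense accumbens axons while leaving layer 6 blank. Extra virus cannot supply missing Cre. Labs disagree, however, and a line listed as GN209 gives chiefly layer 6 corticothalamic labeling with some layer 5 cells. The link to founder line remains untested, so your sections must decide.

1. Look up your line in the original supplier's records.
2. Amplify EYFP with an antibody and count the cell bodies. Native fluorescence misses fine axons, and sparse labeling alone may leave the thalamus dark.
3. Stain for calbindin, Ctip2 and FoxP2. Cells between the first two bands are in layer 5a, while FoxP2 identifies layer 6.
4. Measure axon length per imaged volume in both targets.
5. Inject the same virus into primary motor cortex of separate littermates. Ordinary layer 6 labeling there argues against a faulty virus or line.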